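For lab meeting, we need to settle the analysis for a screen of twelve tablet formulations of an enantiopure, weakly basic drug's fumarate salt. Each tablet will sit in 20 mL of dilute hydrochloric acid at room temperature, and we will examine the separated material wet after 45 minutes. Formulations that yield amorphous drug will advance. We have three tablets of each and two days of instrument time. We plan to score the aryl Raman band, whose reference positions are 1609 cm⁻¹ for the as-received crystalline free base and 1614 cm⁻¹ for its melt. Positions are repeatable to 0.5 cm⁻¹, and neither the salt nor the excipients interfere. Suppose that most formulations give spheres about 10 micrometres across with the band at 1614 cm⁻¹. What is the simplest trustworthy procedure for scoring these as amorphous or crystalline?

What does 1614 cm⁻¹ actually tell me? The shift is 1614 − 1609 = 5 cm⁻¹, far beyond the 0.5 cm⁻¹ repeatability, and interference from the fumarate and excipients is excluded. I therefore trust that the aryl group's surroundings differ from those in the as-received crystal.

Does different mean amorphous? Not necessarily. The drug dissolves in acid, meets water and chloride, and separates again. It could emerge as a hydrate, another polymorph or a hydrochloride, and any of those might have a band near the melt's. My two references cannot exclude that risk.

Could it be a racemic crystal, or something produced by drying? No, because the drug is enantiopure and I am examining it wet.

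Don't the spheres settle it? They suggest droplets or glass, but crystals growing radially also form spheres, and a droplet can crystallize while keeping its outline. Repeating the same band measurement on more tablets would leave that ambiguity intact.

What would separate these cheaply? I can look between crossed polarizers. Amorphous spheres should stay dark as the stage rotates, whereas ten-micrometre spherulites should usually show bright interiors or a Maltese cross. This takes minutes and needs no reference for the unknown form. Very fine crystallites could still look dark, which matters most for the formulations I advance.

What will I do, then? I will examine each tablet's wet material at 45 minutes between crossed polarizers, then record its Raman band. Dark spheres at 1614 cm⁻¹ score as amorphous, while birefringent spheres score as containing crystalline material whatever their band position. Before advancing a formulation, I will compare its whole recorded spectrum with the melt's and hold it back if there are unexplained sharp or split bands.

I expect most spheres to be amorphous, with only moderate confidence now and high confidence if the optics and spectra agree.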